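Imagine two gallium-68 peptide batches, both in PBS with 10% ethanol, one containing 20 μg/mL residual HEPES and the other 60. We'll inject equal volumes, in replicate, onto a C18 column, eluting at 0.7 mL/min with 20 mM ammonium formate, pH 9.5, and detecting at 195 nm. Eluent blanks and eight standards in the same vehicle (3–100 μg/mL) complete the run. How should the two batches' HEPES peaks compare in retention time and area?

A HEPES molecule waiting in the vial sits in nearly neutral PBS, partly as a zwitterion and partly as an anion, since its pKa is about 7.5. It is stable and nonvolatile, and gallium is present only in traces, so it reaches the injector essentially unchanged. Within seconds of injection, its plug begins mixing with pH 9.5 eluent, where about 99% of HEPES is anionic. Being very polar, it interacts only weakly with C18 and should reach the detector within a few minutes, where its tertiary amines absorb at 195 nm.

During those first seconds, the molecule is still surrounded by phosphate, salt and ethanol, which could shift its retention or broaden its band. To upset the comparison, however, that environment would have to differ between the batches. Both have the same vehicle and injection volume, as do the standards. The HEPES itself, at roughly 0.08 and 0.25 mM, is too dilute to alter the buffering appreciably or overload an analytical column. Any solvent effect should therefore be shared.

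At the detector, the molecule may have company, because chloride and other early solvent disturbances also register at 195 nm. Overlap would add a constant area and pull the ratio below three. An eluent blank would not reveal this, but the eight standards in vehicle would, as a positive intercept or a distorted peak at the low end. Both batches lie well above the lowest standard, so a modest background can be calibrated out.

The two HEPES peaks should appear at the same early retention time, within normal injection scatter, and the 60 μg/mL batch should give about three times the area of the 20 μg/mL batch. Both should read close to their stated concentrations on the calibration line.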